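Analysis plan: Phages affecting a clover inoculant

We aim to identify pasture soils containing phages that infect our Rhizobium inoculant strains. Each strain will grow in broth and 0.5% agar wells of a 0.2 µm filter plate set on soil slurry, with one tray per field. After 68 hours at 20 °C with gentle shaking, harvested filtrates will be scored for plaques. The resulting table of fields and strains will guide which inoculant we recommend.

Plaque scores depend on wells retaining their liquid, and contact with slurry does not ensure that. Loose lids depress broth titres and can make agar wells falsely negative.

Every well will therefore be closed with firmly applied, unvented adhesive PCR film. Phage entry requires no evaporative flow, and limited air still permits enrichment. We will compare initial and final volumes, and rerun shrunken negative wells with a better seal.

Because direct evidence on covers is narrow, a reservoir containing a known rhizobial phage at 10^6 PFU/mL will first confirm that well titre divided by reservoir titre comfortably exceeds one.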